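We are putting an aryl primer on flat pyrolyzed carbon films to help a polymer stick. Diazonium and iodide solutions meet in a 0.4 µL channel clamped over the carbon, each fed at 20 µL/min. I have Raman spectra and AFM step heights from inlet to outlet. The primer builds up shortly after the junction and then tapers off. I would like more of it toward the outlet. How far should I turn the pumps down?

Step heights in this chemistry reflect the radicals that survive beside the surface. Iodine forms along with them, and where its trapping dominates, radical concentration is roughly the production rate divided by k[I₂], with k near 10¹⁰ M⁻¹ s⁻¹. Your downstream taper fits iodine building up along the channel, so slower pumping could make things worse.

Try turning the pumps up. Your residence time, 0.4 µL divided by 40 µL/min, is 0.6 seconds. Feeding each inlet at 60 µL/min brings it to 0.2 seconds. That target comes from a single geometry and may shift in yours, so run 20, 60 and 180 µL/min for the same length of time.

Map each primer at matching positions, including the same distance from the side wall, since the iodide side tends to be thinner. Judge by AFM steps down to bare carbon. The Raman D/G ratio cannot tell you how many layers have grown.

Adopt the flow that leaves the most primer where you need it. Make up any shortfall with longer exposure, expecting slow gains after the first layer.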